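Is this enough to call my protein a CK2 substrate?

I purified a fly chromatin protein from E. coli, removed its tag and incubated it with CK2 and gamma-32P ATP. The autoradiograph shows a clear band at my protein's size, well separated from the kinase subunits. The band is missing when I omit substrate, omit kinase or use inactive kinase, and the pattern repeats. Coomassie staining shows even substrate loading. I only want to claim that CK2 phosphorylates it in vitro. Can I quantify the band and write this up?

The usual approach is to read a phosphate signal as the work of the added kinase, and its flaw is that some readouts also count phosphate that was already there. E. coli can phosphorylate a recombinant protein during expression. With phospho-antibodies or mass spectrometry, you would therefore need to measure the starting level in that same preparation.

Your readout is radioactivity from gamma-labelled ATP, so that ambiguity does not arise. Anything the bacteria attached is unlabelled and cannot expose the film. The band represents phosphate transferred during your incubation, and there is no reason to strip the protein with phosphatase or map its starting sites to support this claim.

Go ahead and quantify. Use an exposure within the linear range, subtract the local background, divide by the amount of substrate in the lane, and report the variation between repeats. Your lane without substrate shows that the band does not come from the kinase preparation, while the other two controls show that labelling needs active CK2. You can write that CK2 phosphorylates the protein in vitro.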